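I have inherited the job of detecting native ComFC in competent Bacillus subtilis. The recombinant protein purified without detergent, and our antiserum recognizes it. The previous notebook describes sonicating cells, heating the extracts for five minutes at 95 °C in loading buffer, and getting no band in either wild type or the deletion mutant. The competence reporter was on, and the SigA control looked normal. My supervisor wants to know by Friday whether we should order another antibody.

All the extracts in that notebook went through the heat block, and ComFC associates with the membrane. I would normally worry about boiling only with multipass proteins, but even a compact, soluble protein can lose its band this way. SigA may simply tolerate heat, and recognition of purified material does not show that a scarce native band will survive.

Before ordering anything, I will sonicate both strains on ice with protease inhibitors, since I cannot count on heat for lysis or protection. After adding reducing Laemmli buffer, I will divide each extract. One tube gets 10–15 minutes at room temperature, and its partner gets 5 minutes at 95 °C. Equal amounts go promptly onto one gel, with purified protein treated both ways.

I will judge specificity by absence from the mutant, because unheated protein may run at an odd size. If only the unheated wild type has that band, I will drop the boiling. The precedent is thin and this homologue may differ, so the paired lanes decide. If both stay blank, I will try unboiled membranes and spike unboiled extract to find our detection limit.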